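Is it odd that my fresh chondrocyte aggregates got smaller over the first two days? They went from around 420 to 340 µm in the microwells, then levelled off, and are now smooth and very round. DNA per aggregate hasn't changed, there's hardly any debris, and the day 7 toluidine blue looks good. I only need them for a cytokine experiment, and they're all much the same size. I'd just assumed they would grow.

No, that's normal, and they sound like good aggregates. Chondrocytes first gather into a loose cluster, then pull together as their cell contacts and cytoskeleton tighten. Going from 420 to 340 µm nearly halves the volume, but with unchanged DNA and hardly any debris, that is the same cells packing more closely. The smooth outline, stable size and good toluidine blue all fit.

Chondrocytes also divide very little in aggregates. Any later growth comes mostly from matrix accumulating over several weeks, especially with TGF-β, and you don't need that for a cytokine experiment.

I'd go ahead now, starting every run at the same age, such as day 7. If you haven't settled on conditions and want a catabolic response, IL-1β at 1 to 10 ng/mL or TNF-α at 10 ng/mL is a usual starting point. Allow about 24 hours for gene expression, such as MMP13 and IL6 rising and ACAN and COL2A1 falling. Matrix loss usually takes three to seven days, with fresh cytokine at each feed. If your medium contains dexamethasone or TGF-β, remove them from all groups a day or two beforehand, since both can blunt the response.

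Aggregates this small give little material, so pool around 20 to 50 per RNA sample as a first try, and treat separate wells as your replicates, repeating across donors if you can. Change medium slowly against the wall, because they lift out of microwells easily and fuse when they meet. Save the spent medium at each change so that you can measure released glycosaminoglycan by DMMB, and normalise to DNA, since diameter is a poor guide to cell number.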